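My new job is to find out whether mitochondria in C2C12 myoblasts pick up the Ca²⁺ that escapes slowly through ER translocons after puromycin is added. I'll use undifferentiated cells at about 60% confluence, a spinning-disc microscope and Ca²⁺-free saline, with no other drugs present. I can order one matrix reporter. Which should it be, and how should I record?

What strikes me is the word "slowly". A concentration reflects the balance of arrival and clearance, so a gentle flow can pass through a compartment while adding very little to its contents. Seeing it takes a probe that responds steeply just above the starting level.

Nothing in my saline stops SERCA from reclaiming the escaped Ca²⁺. I should therefore plan for a tiny step up from about 0.1 µM, which an insensitive probe would turn into a false claim that translocons don't feed mitochondria.

I would normally want a ratio. Yet 4mtD3cpv, which sees ATP responses in H9c2 cells, is blind to their slow TRPV1 leak, even with the 10 µM resiniferatoxin that the channel may need. Mito-R-GECO1 shows that leak, probably helped by a Kd near 0.14 µM rather than 0.6 µM. For my cells and channel, this is only grounds for suspicion, but it is enough to decide the order.

I'll buy mito-R-GECO1, transfect two days ahead and image at 5-second intervals while adding puromycin. I won't pretreat, since the TRPV1-driven rise reverses within half an hour and mine might too. Vehicle and matrix pH controls will run alongside, and each recording will end with 1 µM ionomycin. If the puromycin trace is flat, I'll borrow an ER sensor and confirm release before calling it negative.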